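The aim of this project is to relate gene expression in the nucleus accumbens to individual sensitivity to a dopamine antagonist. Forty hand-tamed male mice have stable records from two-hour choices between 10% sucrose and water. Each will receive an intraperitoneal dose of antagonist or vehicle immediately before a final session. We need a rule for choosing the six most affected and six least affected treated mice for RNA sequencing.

Selection will use an injected baseline. Ranking mice by their fall from existing records could select those that react most to the needle, since an unfamiliar injection can raise water drinking without changing sucrose drinking. Preference is 100 × sucrose / (sucrose + water), so a hypothetical mouse holding at 1.9 mL of sucrose falls from 95% to 76% if water rises from 0.1 to 0.6 mL.

The last four uninjected sessions, corrected for empty-cage drip, will define normal ranges. We will reserve about two weeks to inject vehicle just before a session every day through to dosing, as alternate-day injections may leave the response intact. Water intake on injected days will decide readiness. Our provisional threshold is three sessions running with both water and preference in range, and the final three will form the baseline.

Before collecting tissue, we will inspect both volumes. If water rises in vehicle and treated mice alike, we will habituate longer and repeat the test. Otherwise, we will rank mice by preference change, counting an animal as strongly affected only if its sucrose intake also fell. Sequencing cannot repair groups chosen for the wrong behavior.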